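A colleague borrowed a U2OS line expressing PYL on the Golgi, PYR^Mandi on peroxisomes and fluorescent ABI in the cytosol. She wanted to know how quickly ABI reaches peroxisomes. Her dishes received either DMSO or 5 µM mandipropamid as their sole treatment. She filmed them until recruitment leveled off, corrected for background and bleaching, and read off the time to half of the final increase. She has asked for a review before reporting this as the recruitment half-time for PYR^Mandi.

Her interpretation is sound. The treatment that needs care in this cell line is ABA-AM. PYR^Mandi was derived from an abscisic acid receptor and still responds weakly to micromolar ABA-AM, so cargo meant for PYL can end up at both anchors. Her cells received only mandipropamid or solvent. Mandipropamid does not detectably make PYL bind ABI, even at 5 µM, so there is no reason to expect it to draw cargo to the Golgi. She needs neither a lower dose nor a correction for the second receptor.

She can finish in the ordinary way. For each cell, she should scale the corrected peroxisomal intensity as (F − F0)/(Fplateau − F0), where F0 is the average before addition and Fplateau is the final level. The half-time is the interval from addition until this curve crosses 0.5, interpolated between frames. The DMSO movies will show whether handling alone shifts the signal. She should summarize across independent experiments and state the dose and temperature, since the timing includes drug entry as well as binding.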